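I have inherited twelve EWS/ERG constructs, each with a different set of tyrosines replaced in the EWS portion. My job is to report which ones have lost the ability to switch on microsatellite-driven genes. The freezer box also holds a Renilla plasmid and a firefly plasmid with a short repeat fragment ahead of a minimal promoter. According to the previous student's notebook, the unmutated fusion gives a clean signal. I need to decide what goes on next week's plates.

If a well stays dark, I will know only that the bare repeat wasn't enough. With EWS/FLI, a mutant can barely move that reporter, reach wild-type levels on the native promoter, and rescue some endogenous genes. The evidence is thin and may not extend to ERG fusions, so I must check directly.

Cloning comes first, then. I need about 1.6 kb of NR0B1 promoter, with its repeat and start site, in a promoterless vector. I'll match the repeat allele in my minimal reporter and make repeat-free copies of both to test repeat dependence.

All twelve go on both designs, since retesting only hits would discard exactly the mutants I'm worried about. Wild type, empty vector and an EWS deletion go alongside, with a blot confirming similar expression.

I'll divide each firefly/Renilla ratio by empty vector's to get F, then compute (F_mutant − 1)/(F_wild-type − 1), never averaging reporters. Only constructs within the deletion's scatter on both get labeled inactive here. Split results get labeled context-dependent. Representatives, including negatives, then need knockdown and rescue with RNA sequencing.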